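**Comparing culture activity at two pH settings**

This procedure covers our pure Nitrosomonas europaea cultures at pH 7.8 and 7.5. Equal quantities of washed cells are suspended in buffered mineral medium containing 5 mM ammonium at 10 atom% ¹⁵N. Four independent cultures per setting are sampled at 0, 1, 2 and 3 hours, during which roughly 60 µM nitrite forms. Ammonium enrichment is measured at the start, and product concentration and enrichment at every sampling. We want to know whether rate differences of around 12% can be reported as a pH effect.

Use the ordinary calculation based on the initial ¹⁵N fraction.

1. **Consider whether the fraction can change appreciably.** In natural communities with little ammonium, regeneration of unlabeled ammonium can dilute the tracer unequally between treatments and create a false difference of 10–15%. Here, washed cells of one species sit in 5 mM ammonium without an organic nitrogen supply. Even a release of 10 µM would lower the fraction by only about 0.2% of its value. Oxidation itself removes both isotopes almost proportionally, so the starting value holds throughout.

2. **Calculate labeled product at each time.** Multiply nitrite concentration by its ¹⁵N fraction. Nitrite is the product to follow because this organism does not oxidize it to nitrate. An assay that measures both together also works.

3. **Fit a slope for each culture.** Regress labeled product against time, allowing an intercept for any nitrite carried over. Inspect the plot for a lag or flattening, since the slope should describe steady activity.

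4. **Divide by the starting fraction.** Ammonia oxidation equals the slope of [¹⁵NO₂⁻] divided by initial F, where F is the measured ammonium ¹⁵N fraction, nominally 0.10. This converts labeled product into total product.

5. **Confirm that the intended conditions held.** Check final pH and aeration, because ammonia oxidation produces acid and consumes oxygen. Normalize to cell number or protein so that small differences in loading do not enter the comparison.

6. **Compare the two settings.** Report the ratio of mean rates with a confidence interval. Use cultures as the replicates, since successive samples from one flask are not independent.

7. **State the result directly.** If the interval excludes 1, report a 12% decrease as slower ammonia oxidation at that pH under these conditions. Neither repeated ammonium isotope measurements nor parallel incubations with labeled nitrite are needed, because the bias they address is far too small here to affect the conclusion.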